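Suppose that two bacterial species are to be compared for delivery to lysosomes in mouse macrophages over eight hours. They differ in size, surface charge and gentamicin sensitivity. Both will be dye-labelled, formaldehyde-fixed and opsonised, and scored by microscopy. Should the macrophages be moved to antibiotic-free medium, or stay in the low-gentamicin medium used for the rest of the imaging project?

The cells face long exposure to an additive that the two species tolerate unequally. Such an additive can bias a comparison, probably by entering with engulfed fluid and then killing or restraining one organism more than the other. In survival assays, a low aminoglycoside dose can thereby produce a false difference in colony counts.

For this to happen, the bacteria must be alive. These are fixed before they meet a macrophage, so their drug sensitivity has no bearing on the score.

Keep the usual medium, which preserves comparability with the rest of the project. Add equal numbers of each species, wash away unbound particles, and at each time point score the fraction of internalised bacteria that overlap the lysosomal marker.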